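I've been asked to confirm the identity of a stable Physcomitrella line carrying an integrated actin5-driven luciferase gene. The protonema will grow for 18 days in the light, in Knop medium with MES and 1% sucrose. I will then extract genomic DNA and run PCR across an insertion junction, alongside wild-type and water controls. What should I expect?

The tissue will spend weeks with a supplement that changes its development, and such supplements can alter output without making a culture look unproductive. With this promoter, 1% sucrose can abolish the product by day 18, for reasons unknown. If I were identifying the line by luminescence, I might reject the right one.

But that mistake requires a readout that depends on protein. Mine depends on integrated DNA, which remains however little luciferase accumulates. Omitting sugar and testing auxin matter when growing for yield, and neither would change this answer.

I'll use the medium as specified. If the line is correct, I expect the junction band in its lane and none in either control.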